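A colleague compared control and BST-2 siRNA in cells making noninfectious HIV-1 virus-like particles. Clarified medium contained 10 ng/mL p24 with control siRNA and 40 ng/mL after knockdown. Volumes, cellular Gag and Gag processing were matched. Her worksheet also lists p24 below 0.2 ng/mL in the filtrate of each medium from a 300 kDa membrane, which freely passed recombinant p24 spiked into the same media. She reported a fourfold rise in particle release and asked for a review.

The question for a reviewer is whether this p24 represents particles. It may fail to do so when BST-2 holds particles back while free capsid protein keeps entering the medium. Non-pelletable antigen can then dominate the restricted sample, so that a difference of around 5–8-fold stands in for one nearer 20–40-fold. In that situation, the ratio from medium is a probable lower bound. This does not happen in every lab's hands, and you should check each system for it.

Her worksheet already answers the question. The membrane passes free p24 and retains particles, and almost no antigen came through from either medium. Even in the control sample, where restriction is strongest, filterable p24 is under 2% of the total. There is no pool of free p24 large enough to compress the ratio, so the usual analysis applies.

1. Confirm that the ELISA readings fall within the standard curve and that the dilution factors were applied. This is the same check that any plate needs.

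2. Put the samples on the same volume basis. Her harvest volumes match, so the concentrations can be compared directly.

3. Account for Gag in the cells. Expression is equal, so no adjustment is needed. Processing also matches, so poor detection of uncleaved Gag should not favor either condition.

4. Divide the knockdown value by the control value: 40 / 10 = 4. Do the same within each biological replicate and show the spread.

5. Word the result to fit the experiment. It measures the restriction relieved by this knockdown, since some BST-2 may remain. As usual, reading antigen as particle number assumes comparable Gag content per particle.

Her calculation is sound, and she does not need to repeat the experiment with pelleted samples. She can report that BST-2 knockdown increased particle release about fourfold, as measured by supernatant p24.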